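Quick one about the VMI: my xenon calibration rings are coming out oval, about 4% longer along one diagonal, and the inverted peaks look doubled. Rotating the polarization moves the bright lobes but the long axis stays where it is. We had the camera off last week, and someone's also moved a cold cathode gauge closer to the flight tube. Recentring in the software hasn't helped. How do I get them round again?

My bet is that the camera went back tilted, with the gauge's magnet a close second. Either gives a fixed oval, which inversion turns into doubled peaks.

To separate them, photograph the illuminated phosphor rim. If it's oval too, square up the camera, reseat the lens and check any mirror. Tilt alone needs about 16 degrees to give 4%, so it should be visible.

If the rim is round, move the gauge back or remove its magnet, since switching it off leaves the field. If distortion remains, check the mu-metal shield and degauss nearby steel.

For existing data or any residual oval, rescale along the long axis before inversion and symmetrization, using xenon to set the correction. Recalibrate after moving any hardware.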